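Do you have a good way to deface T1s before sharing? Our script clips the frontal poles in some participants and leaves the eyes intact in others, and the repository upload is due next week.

I'd switch to PyDeface, which needs FSL and runs as pydeface sub-01_T1w.nii.gz, writing a separate defaced copy in a few minutes. Try it on your failed cases first.

Clipping brain in some people and missing the eyes in others suggests that the mask is misaligned, either because it is fixed in place or because registration is failing. The usual culprits are inconsistent orientation and too much neck in the image. Always start from the originals, run fslreorient2std, and crop with robustfov if needed. For stubborn cases, try FreeSurfer's mideface or AFNI's @afni_refacer_run. PyDeface can leave some of the eye region, so if that persists in your test cases, use mideface for the whole set.

Check every output in two ways. Overlay a brain mask made from the original with SynthStrip or HD-BET and confirm that no voxels inside it changed. Then view a 3D surface rendering, since remaining facial features are easy to miss on slices. A contact sheet of renderings makes this quick.

If a few still fail near the deadline, edit their masks by hand, or supply skull-stripped versions if the repository accepts them. Before uploading, deface any T2 or FLAIR images too, check headers and JSON sidecars for identifiers, and make sure the originals aren't still in the upload folder.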